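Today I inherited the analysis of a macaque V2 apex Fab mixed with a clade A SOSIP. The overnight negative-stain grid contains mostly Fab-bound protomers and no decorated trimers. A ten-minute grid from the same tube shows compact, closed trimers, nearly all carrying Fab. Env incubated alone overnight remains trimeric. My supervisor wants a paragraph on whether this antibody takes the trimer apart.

The natural reading is that binding leads to disassembly. Before I write that, I should consider when it misleads.

Some V2 Fabs cannot reach their epitope on closed Env. They leave those trimers bare and collect on whatever free protomers are present, which can resemble destruction. Such antibodies may need an occluded-open trimer, especially if they neutralize better without the N156 glycan. For one of those, I would make a stabilized N156Q trimer, check PGT145 binding before purification and confirm its integrity by EM before adding Fab.

Here, however, the ten-minute grid already shows Fab on closed trimers. Access is not the obstacle, and I have an intact complex to map. Removing the glycan would solve no problem that I have. I'll keep this construct and document disassembly in the ordinary way.

First, I'll prepare fresh Fab and Env, alongside Env given the same volume of Fab buffer and Env given an irrelevant Fab. All three tubes will share one trimer batch, concentration and temperature.

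Second, I'll sample them at ten minutes, one hour, four hours and overnight, diluting and staining identically.

Third, I'll pick particles without a trimer template so that small species are retained. I'll count bare trimers, bound trimers and protomers, remembering that one trimer yields three protomers.

Fourth, I'll run early and late samples over size exclusion to check that the change also occurs in solution, since grids can distort proportions.

Finally, I'll reconstruct the early complex to obtain the epitope and approach angle, using brief fixation if I need more particles.

My draft will say that the Fab binds closed trimers and appears to promote their dissociation. If bound trimers give way to protomers while both controls hold, I can state that firmly for this soluble construct.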